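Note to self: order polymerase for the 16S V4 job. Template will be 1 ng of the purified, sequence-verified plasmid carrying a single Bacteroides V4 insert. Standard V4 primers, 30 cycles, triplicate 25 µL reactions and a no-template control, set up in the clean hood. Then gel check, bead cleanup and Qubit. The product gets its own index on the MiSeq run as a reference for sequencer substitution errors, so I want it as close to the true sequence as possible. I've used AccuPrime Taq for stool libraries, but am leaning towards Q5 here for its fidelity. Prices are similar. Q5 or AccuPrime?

The MiSeq will give you mismatches between reads and the known insert, and you want to call those sequencer errors. That holds only if the molecules reaching the flow cell still carry the insert's sequence, so the question is how much else could contribute.

The starting sequence is verified, and mutations arising during plasmid propagation should be very rare. A single insert means there are no divergent 16S copies to masquerade as errors, and recombination between identical templates does not produce a meaningful chimera. The clean hood and no-template control address contamination, which would struggle to compete with hundreds of millions of plasmid copies anyway.

That leaves copying errors. Thirty cycles is more than 1 ng needs, but the reaction will plateau after something like a dozen doublings. With Q5 making on the order of one error per million bases per doubling or fewer, the accumulated polymerase errors should sit far below a sequencer substitution rate of around one per thousand. A Taq-based enzyme would contribute appreciably more, and those errors would be read as confident base calls and wrongly charged to the instrument.

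There can be good reasons to prefer AccuPrime for stool, including dependable amplification from difficult extracts and consistency with earlier community profiles. Purified plasmid has no stool inhibitors, and a single template has no community proportions to distort. Matching the library enzyme would matter if this control were meant to measure the error of the whole workflow, but you want the sequencer's share alone. Proofreading can edit the ends of mismatched primers, though primer-derived positions are not part of the V4 sequence you would score, and degenerate positions have no single true base in any case. Q5's blunt ends are no obstacle to bead cleanup, Qubit or indexing by PCR.

With prices similar, the higher fidelity serves your purpose and costs you nothing important. Order Q5.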